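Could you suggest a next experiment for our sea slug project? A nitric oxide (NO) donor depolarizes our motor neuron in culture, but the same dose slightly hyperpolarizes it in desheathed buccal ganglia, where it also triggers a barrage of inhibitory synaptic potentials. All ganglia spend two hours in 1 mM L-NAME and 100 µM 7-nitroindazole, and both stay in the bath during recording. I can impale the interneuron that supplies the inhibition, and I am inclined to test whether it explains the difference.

Tissue that continuously makes a modulator can saturate its own response, leaving an added dose little to do. That would be the first thing to test in untreated ganglia containing NO-producing cells. Yours, however, are preincubated and recorded in NO synthase inhibitors, so their own supply is already suppressed. The synaptic barrage also shows that the donor reaches responsive cells. Go ahead with your circuit experiment.

Record from both neurons, and confirm that the donor increases interneuron firing and that its spikes match the inhibitory potentials. Then apply the same dose with the interneuron either free to fire or hyperpolarized into silence. Alternate the order across ganglia, wash between applications, and keep the motor neuron's starting potential comparable.

Measure its potential between spikes at 30 seconds and 3 minutes, subtract the value before application, and compare the two conditions. If silencing the interneuron uncovers a depolarization, inhibition was opposing the direct effect. Silencing this one cell is cleaner than adding cadmium, which can also shut down the potassium channels that NO acts on.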